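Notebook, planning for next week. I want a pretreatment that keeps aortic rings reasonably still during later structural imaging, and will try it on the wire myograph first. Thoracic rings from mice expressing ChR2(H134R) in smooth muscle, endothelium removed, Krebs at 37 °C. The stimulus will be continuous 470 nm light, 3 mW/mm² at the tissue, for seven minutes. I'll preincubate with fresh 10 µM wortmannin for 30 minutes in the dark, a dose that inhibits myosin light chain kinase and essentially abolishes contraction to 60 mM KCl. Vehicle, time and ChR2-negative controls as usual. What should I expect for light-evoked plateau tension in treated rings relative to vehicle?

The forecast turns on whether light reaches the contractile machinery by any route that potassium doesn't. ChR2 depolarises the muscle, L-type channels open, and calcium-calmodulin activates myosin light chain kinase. ChR2 also conducts calcium itself, so light as bright as 3 mW/mm² could supply some without the L-type channels. That would matter if my pretreatment were an L-type blocker such as nifedipine. It could abolish the KCl response yet leave much of the light response, and I would need curves with and without the blocker to find a dim enough intensity. Wortmannin, however, acts after the two routes meet. Calcium needs the same kinase however it enters, and the loss of the KCl contraction shows that this dose is effective.

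Could the block fade during illumination? The solution will be fresh, the preincubation is in the dark, and the inhibition is irreversible, so losing free drug afterwards should not restore activity. Seven minutes is too short to replace much enzyme.

I expect light-evoked plateau tension to be largely or completely abolished relative to vehicle, with passive tension intact, though I can't give the exact residual. Next week's run can stay as planned.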